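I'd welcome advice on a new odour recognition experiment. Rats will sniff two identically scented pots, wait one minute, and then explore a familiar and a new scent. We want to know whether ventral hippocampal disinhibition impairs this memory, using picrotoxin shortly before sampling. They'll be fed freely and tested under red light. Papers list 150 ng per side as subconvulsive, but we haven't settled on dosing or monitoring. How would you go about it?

Your animals decide for themselves how much to learn, and they'll do so under a drug whose safe range you know only at second hand. In any such design, a treatment that disrupts investigation can weaken later preference without touching retention. A rat that shakes or runs about when it should be sniffing may scarcely know the first scent, and you would overestimate its forgetting.

With objects, ventral picrotoxin at 150 ng per side can reduce sample exploration and cause seizure-related signs in most rats, even without aversive stress. So can 100 ng. Changing to scents gives no reason to expect fewer signs, though reduced sniffing is only my suspicion. Other labs' results are mixed, so establish both points yourself.

Begin with a pilot that includes doses below 100 ng, and go down further if signs appear. Watch each rat from infusion until testing ends, particularly between 5 and 30 minutes, recording wet dog shakes, facial twitches, wild running, clonic movements and loss of posture. Fix exclusions for convulsions and minimal exploration in advance, but report signs for every infused animal. Compare sample sniffing and line crossings with saline.

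Include counterbalanced muscimol too, because dorsal inactivation can impair object recognition at one minute, so a short delay needn't bypass the hippocampus. If lost preference comes with signs or reduced sniffing, report it as impaired novelty preference and name those confounds.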